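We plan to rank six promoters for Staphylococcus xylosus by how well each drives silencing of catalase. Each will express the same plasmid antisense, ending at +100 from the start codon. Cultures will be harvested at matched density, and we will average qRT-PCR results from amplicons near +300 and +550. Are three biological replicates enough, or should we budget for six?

Growth differences would be the obvious concern, but you are matching density. Your average, though, combines two readings that depend on the same proxy. Repetition shrinks scatter while leaving any common bias intact. In videos of airway cilia, beat rate and active area can both flatter dying tissue, possibly because both register drifting debris.

Your proxy is downstream RNA. Antisense can strip signal from its binding site, probably by prompting cleavage, and barely affect the remainder. Even six replicates could then make every promoter look weak.

This isn't seen in every laboratory, so check it in a three-replicate pilot. Make the primary amplicon cross the antisense boundary, with primers near +10 to +30 and +160 to +200. The outer primer prevents amplification of antisense or plasmid, which you should confirm on pure plasmid. Run a downstream pair alongside, and calculate induced versus uninduced 2^(−ΔΔCt) for each without averaging them. Then choose your replicate number from the scatter of the boundary assay.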